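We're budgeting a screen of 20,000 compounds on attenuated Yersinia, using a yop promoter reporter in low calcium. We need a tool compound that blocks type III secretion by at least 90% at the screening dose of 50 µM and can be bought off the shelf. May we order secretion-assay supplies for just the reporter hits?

You are filtering on a downstream response, which can stay normal while some activity survives. Weakened bacterial sensor kinases, for example, can still drive a full reporter response. Your reporter can likewise overlook secretion losses of 30–50%, probably because its feedback needs about 70% inhibition. Anyone seeking those compounds should measure secretion throughout the library.

That costs you something only if an overlooked compound would have qualified. Your 90% requirement lies in the range where expression does fall, and you would reject the modest inhibitors anyway.

So yes, order for the hits and their controls. Run the reporter with vehicle and secretion-null wells, repeat the positives, exclude toxicity, and use secretion gels to identify those that reach 90%.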